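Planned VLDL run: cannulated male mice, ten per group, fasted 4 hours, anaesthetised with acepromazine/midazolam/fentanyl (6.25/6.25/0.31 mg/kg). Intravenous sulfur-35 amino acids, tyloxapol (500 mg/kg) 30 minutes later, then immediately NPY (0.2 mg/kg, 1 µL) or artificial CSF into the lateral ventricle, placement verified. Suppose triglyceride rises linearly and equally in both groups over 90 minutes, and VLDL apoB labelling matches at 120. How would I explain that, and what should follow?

Your dose is roughly 5 µg, or 1.2 nmol, per 25 g mouse. In about 40 µL of CSF, that starts near 30 µM against nanomolar receptor affinities, so even heavy losses should leave enough active peptide.

The assay is unlikely to hit a ceiling either. Roughly 12 mg of tyloxapol against 1 mL of plasma blocks clearance for hours, and your linear rise suggests that neither blockade nor substrate ran out. ApoB secretion takes roughly 30–60 minutes, comfortably inside your window.

Anaesthesia deserves more thought, because these drugs can dampen autonomic output. However, they aren't NPY receptor antagonists, and hypothalamic and autonomic responses generally persist in some form under such mixtures. Partial damping of a 50% increase would still leave diverging slopes. Matching slopes would require nearly complete suppression, which is possible but less likely than there being little effect to suppress.

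I would read this as central NPY not acutely increasing VLDL triglyceride or apoB production in mice under these conditions. Report the confidence interval on the slope difference, then confirm that the same batch and dose stimulate feeding. One repeat in conscious mice, with food withheld, would extend the conclusion beyond anaesthesia, and I would expect it to be negative too.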